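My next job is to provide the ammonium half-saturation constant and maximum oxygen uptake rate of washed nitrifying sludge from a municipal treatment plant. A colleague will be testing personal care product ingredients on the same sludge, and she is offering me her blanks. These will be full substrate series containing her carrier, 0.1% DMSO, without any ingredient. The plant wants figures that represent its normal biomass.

A quick fit to her blanks could understate both numbers and still look flawless. I know that 0.1% DMSO lowers apparent Km and Vmax by roughly a third in washed Nitrosomonas europaea and Nitrosospira multiformis. I also know that laboratories report differing outcomes, and that this is not established for a mixed sludge community. I cannot borrow a correction factor, so I have to measure.

I will first agree with the plant on how much bias is tolerable. Then I will divide independent sludge samples, add carrier to only one half of each, and run both halves up to saturating ammonium at one pH and temperature.

I need separate confidence intervals for the shifts in Km and Vmax, since their ratio could conceal a drop in both. If those intervals are too loose to judge, I will run more samples.

Her blanks remain the proper baseline for her ingredients. I will use them for my report only if both intervals fit the agreed range, and otherwise I will send the carrier-free figures.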